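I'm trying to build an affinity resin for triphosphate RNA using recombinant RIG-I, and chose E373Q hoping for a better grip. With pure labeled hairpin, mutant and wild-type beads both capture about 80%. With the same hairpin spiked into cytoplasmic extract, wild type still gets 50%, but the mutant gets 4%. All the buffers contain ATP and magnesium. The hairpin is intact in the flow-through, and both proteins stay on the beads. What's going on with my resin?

Your mutant resin is most likely filling up with RNA from the extract. RIG-I uses ATP hydrolysis to release the wrong RNAs. E373Q still binds ATP but barely hydrolyzes it, so it stays clamped on abundant host duplexes, especially 28S rRNA, while wild type keeps sampling until it finds a triphosphate end. Pure hairpin hides this because nothing competes.

To confirm, incubate both resins in unspiked extract, wash, then offer pure hairpin. The mutant should now fail, and RNA extracted from those beads should show much more host material on a gel.

I would try these in order:

1. Use wild type with ATP and magnesium, since 50% from extract is already respectable. Try two to three times more resin or a second pass, and wash with 1 mM ATP to shed weak binders.

2. Switch to the isolated C-terminal domain, roughly residues 792 to 925 of human RIG-I, which recognizes triphosphate ends without ATP.

3. If you want to keep E373Q, use fresh beads and clear the extract first. Pelleting ribosomes at 100,000 × g for one to two hours should reduce competition, provided your target stays in the supernatant. Removing ATP is unlikely to help, because without hydrolysis even wild type sticks to ribosomes.

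Include a dephosphorylated hairpin to verify that capture depends on the triphosphate.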